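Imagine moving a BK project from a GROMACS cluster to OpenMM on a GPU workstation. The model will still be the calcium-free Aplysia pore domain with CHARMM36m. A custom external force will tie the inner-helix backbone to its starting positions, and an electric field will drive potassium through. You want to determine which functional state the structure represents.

Question 1: What will the custom force do to the result?

It will produce an open-like current. Whatever software applies it, the tether stops the helices from closing in and partly drying the cavity.

Question 2: How should the schedule change?

Turn the tether off after 50 ns, relax for 200 ns without the field, then measure untethered. Repeat with a known open structure.

Question 3: Which runs decide the state?

After release, the calcium-free current falls about tenfold while the control keeps conducting. Use that untethered pair for your assignment.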